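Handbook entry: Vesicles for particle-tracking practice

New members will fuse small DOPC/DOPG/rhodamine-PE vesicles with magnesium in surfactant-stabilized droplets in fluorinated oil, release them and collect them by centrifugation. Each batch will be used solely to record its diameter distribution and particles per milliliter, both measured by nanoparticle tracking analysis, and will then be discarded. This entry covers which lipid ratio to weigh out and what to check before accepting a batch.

Lipids do not all come through this workflow equally well. From an 84:15:1 mix, DOPC and the dye are retained about a third as well as DOPG, so work that depends on the finished ratio requires an LC-MS/MS comparison with the starting material. This exercise needs only size and count, and measures both directly, so the uncorrected mix is fine.

1. Weigh out the usual recipe. Lowering DOPG would serve no purpose here and may reduce fusion and yield.
2. Keep emulsification, release and spins the same each time, so that batches can be compared.
3. Resuspend the pellet in a recorded volume, because you need it to convert concentration into total yield.
4. Run a buffer blank, then measure the sample at a dilution within the instrument's range, so that background and crowding do not distort the count.
5. Record the lipid ratio as the starting mix, since that is what you weighed.
6. Accept the batch when replicate size and count readings agree, and log it without lipid analysis.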